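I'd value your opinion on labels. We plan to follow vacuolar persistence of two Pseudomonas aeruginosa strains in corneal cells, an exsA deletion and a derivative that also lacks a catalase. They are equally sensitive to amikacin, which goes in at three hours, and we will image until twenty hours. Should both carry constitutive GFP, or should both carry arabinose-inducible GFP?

Most people would first ask about unequal antibiotic killing, but your strains' matching sensitivity answers that.

A subtler issue is that an inducer reaches living bacteria, and a shared reagent can disturb one group more than another. In endothelial cells, a labelling antibody hardly changes granule fusion alone, yet boosts it greatly alongside an actin drug. In Pseudomonas, GFP induction can dampen type III secretion and cytoplasmic spread, shrinking the contrast between wild type and a null mutant.

That distortion requires a strain that secretes. Both of yours lack ExsA, the system's activator, so neither has that activity to lose.

Use inducible GFP in both, since constitutive GFP lingers in killed bacteria stuck to cells. Add 200 µg/mL amikacin with propidium iodide at three hours, bring every well to 1% arabinose half an hour later, and score invaded cells that exclude the dye.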